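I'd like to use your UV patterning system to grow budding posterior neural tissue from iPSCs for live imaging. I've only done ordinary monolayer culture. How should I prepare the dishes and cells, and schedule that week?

I don't have a system of my own, so take exposure settings from your instrument's protocol. Plan to induce before the islands fill, because full ones tend to form domes instead of buds. I'd start this way:

1. On Monday, UV-pattern 350 µm circles on PEG-passivated glass-bottom dishes. Check a spare with fluorescent protein.
2. On Tuesday, coat with cold 1% Matrigel, incubate for an hour at 37°C and rinse without drying. Dissociate 70 to 80% confluent iPSCs with Accutase and seed with 10 µM Y-27632. Density needs calibrating, so try about 50,000, 100,000 and 150,000 cells/cm². Rinse gently after two hours.
3. On Wednesday, remove Y-27632. When most islands are at least half covered but still show bare matrix, add N2/B27 medium with 3 µM CHIR99021 and 10 µM SB431542, changing daily. If they are already full, reseed with fewer cells.
4. From Thursday through Saturday, image every 20 minutes with humidity, 5% CO₂ and 37°C, allowing about 200 µm of z-range for buds.

Lines differ, so include 2 and 4 µM CHIR dishes, plus an unimaged control to reveal phototoxicity.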